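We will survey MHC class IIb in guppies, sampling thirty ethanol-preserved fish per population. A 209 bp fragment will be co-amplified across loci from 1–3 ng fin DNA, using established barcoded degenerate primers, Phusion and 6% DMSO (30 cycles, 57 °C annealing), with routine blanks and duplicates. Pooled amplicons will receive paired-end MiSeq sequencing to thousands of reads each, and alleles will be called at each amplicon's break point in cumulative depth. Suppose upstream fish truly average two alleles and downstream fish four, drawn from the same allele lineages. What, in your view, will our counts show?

Your count is the number of distinct sequences that amplify well enough to sit above the break point, so I would first ask whether a real allele could fall below it by chance. A guppy haploid genome weighs a little under a picogram, so 1–3 ng supplies roughly 500–2,000 copies of an allele present once per diploid cell. Ethanol-preserved fin should readily yield a 209 bp target. Random drop-out becomes serious at a handful of usable copies, about a hundredfold below your input. Sequencing is similarly comfortable, since four alleles sharing thousands of reads should each get hundreds, and your duplicates would expose sporadic losses.

Primer mismatch could hide an allele consistently, which duplicates would miss. To erase your contrast, though, it would have to remove about half the downstream alleles while sparing those upstream. With established degenerate primers and the same lineages in both populations, that is unlikely. An occasional weak allele could lower either mean slightly.

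Could anything supply false alleles? Polymerase and sequencing errors, chimeras and misassigned barcodes all generate extra sequences, and chimeras have more opportunities in fish with more alleles. With Phusion and only a few true variants per fish, however, each artefact should usually be far rarer than its parents, leaving a clear break in depth. Blanks cover contamination. If the populations really had equal allele numbers, these processes would give similar counts with a little scatter, and would have no evident way to manufacture a twofold difference.

I expect your counts to average close to two alleles per fish upstream and four downstream, with good agreement between duplicates and perhaps slight undercounting. Thirty fish per population should show that difference clearly. Report it as distinct alleles per individual, since co-amplification does not assign them to loci or directly measure gene copy number.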